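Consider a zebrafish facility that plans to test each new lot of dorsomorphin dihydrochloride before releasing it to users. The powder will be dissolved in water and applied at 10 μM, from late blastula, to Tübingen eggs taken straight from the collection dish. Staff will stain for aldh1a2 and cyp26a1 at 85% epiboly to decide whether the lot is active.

Eggs taken straight from the collection dish still have their chorions. Active drug moderately dorsalizes dechorionated embryos under these conditions, but does far less to intact ones. Even though this loss is the less certain finding, it puts good lots at risk of rejection.

Dechorionate test and control embryos alike, then apply 10 μM drug or matching water from late blastula. Pass the lot if strong aldh1a2 expands ventrally, ventral cyp26a1 disappears and controls are normal. Retest any lot that fails on intact eggs at the same concentration with the chorions off.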